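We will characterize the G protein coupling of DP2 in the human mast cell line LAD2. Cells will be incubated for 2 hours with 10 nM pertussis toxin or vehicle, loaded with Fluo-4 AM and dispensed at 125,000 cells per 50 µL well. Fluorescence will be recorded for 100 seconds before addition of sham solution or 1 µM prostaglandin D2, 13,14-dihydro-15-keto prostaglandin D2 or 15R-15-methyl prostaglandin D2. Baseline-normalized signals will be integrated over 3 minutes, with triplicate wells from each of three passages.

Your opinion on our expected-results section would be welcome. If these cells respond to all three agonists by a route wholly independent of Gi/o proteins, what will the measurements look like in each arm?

Pertussis toxin uncouples Gi/o proteins from receptors, so a wholly independent response should survive unless the treatment harms the cells in some other way. A concentration of 10 nM is roughly 1 µg/ml, a customary dose for a short incubation. The toxin is not acutely lytic, and two hours is unlikely to cause appreciable death or empty calcium stores. Its binding subunit can signal at high concentrations, but any early transient should have subsided during incubation and dye loading. Mimicking blockade would require a large loss of responsiveness, which is unlikely and would be evident with a Gi-independent stimulus.

The opposite concern is incomplete toxin action, since entry and ADP-ribosylation take time. Two hours at this dose, roughly ten times a usual overnight concentration, should give substantial inactivation. Incomplete action would not alter the prediction under the stated hypothesis, although inferring independence from real data requires showing that a Gi-dependent response, such as that to C3a, is suppressed.

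Agonist supply is ample. At 1 µM, a 50 µL well contains 50 pmol, or roughly 200 million molecules per cell, far more than receptors could remove. Three minutes should also capture the calcium peak, which typically arrives within tens of seconds, and its early decline.

All six agonist arms should therefore show a stable 100-second baseline, followed by a prompt fluorescence rise that declines towards baseline or a lower plateau. For each agonist, the toxin and vehicle traces should overlap, giving a ratio of sham-corrected integrals near one, although the three agonists need not match each other. Both sham arms should remain flat apart from a small addition artefact. Because DP2 ordinarily couples to Gi/o, this outcome would be unexpected, and a DP2 antagonist would be needed before assigning it to that receptor.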